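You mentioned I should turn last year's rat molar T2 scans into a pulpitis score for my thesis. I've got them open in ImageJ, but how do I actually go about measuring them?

Score how far the bright signal spreads and whether there is a dark zone. In young rats, sound pulp horns are normally bright, advancing inflammation widens the bright area with little change in its peak, and the worst inflammation, at an exposure, looks dark. Also record a pulp-to-muscle ratio, since raw intensities aren't comparable between scans.

- Open the original DICOM or scanner files, using Bio-Formats if needed, and keep their bit depth. Check the voxel size under Image > Properties, and confirm that echo time, repetition time and coil match across animals.
- Under Analyze > Set Measurements, tick Area, Mean gray value, Min & max gray value, Standard deviation, Stack position and Display label.
- Find the slice showing the pulp beneath the lesion, or the largest chamber in sound teeth, and zoom in. Adjust the contrast as needed, but don't click Apply, which can change pixel values.
- Outline the coronal pulp with the polygon tool, staying just inside the edge. Press T to add it to the ROI Manager, then rename it by rat and tooth. Add a small region beneath the lesion for the ratio, so bright neighboring pulp can't hide a dark zone.
- Add an oval of about 50 to 100 pixels in the deep masseter on the same side and slice, at a similar distance from the coil, avoiding fat and vessels.
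- Select the regions and click Measure. Divide the local pulp maximum by the muscle maximum, because dark dentin pulls a mean down. Repeat on neighboring slices that clearly contain chamber, average the ratios for each tooth, and save the ROI set.

If you have multi-echo scans, fit a T2 map and use pulp T2 in milliseconds, which depends much less on coil position. If the pulp is only two or three pixels across, a blinded visual grade alone is more defensible.

Compare each tooth with the same molar in healthy rats of the same age. Score 0 for brightness confined to the horn, which can't exclude early pulpitis, 1 for wider spread and 2 for a dark zone at an exposure. For a continuous value, try the fraction of coronal pulp above a muscle-normalized threshold set from sound teeth. Neither measure is validated, so check against any histology you have, and account for teeth sharing a rat.

Start with ten teeth under coded filenames and remeasure them a few days later. If grades change or repeats differ by more than about 10%, tighten your rules before continuing.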